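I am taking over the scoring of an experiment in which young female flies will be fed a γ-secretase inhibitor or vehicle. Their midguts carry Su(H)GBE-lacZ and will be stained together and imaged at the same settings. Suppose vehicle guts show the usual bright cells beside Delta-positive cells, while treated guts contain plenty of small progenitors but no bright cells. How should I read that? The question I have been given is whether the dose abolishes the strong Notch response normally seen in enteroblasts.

The thing to settle is how far down my claim has to reach. Su(H)GBE-lacZ leaves normal stem cells blank even though they can express Notch targets weakly. A blank gut therefore could not establish that every trace of Notch-dependent expression had gone. For that question I would want E(spl)mβ-lacZ, Delta staining and a Notch knockdown control.

My question concerns the strong enteroblast response, though, and that is precisely what this reporter shows. Whether something faint remains in stem cells would not change the answer, so a second reporter is unnecessary.

The supposed result also has the ordinary checks built in. Bright cells in the vehicle group show that the stain worked. Plentiful progenitors in the treated group show that I am not simply looking at an epithelium stripped of small cells. I will score coded images and summarise bright cells per gut, so that one unusual specimen cannot drive the result.

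If the pattern holds across guts, I will conclude that this dose causes loss of enteroblast-level Notch signalling.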